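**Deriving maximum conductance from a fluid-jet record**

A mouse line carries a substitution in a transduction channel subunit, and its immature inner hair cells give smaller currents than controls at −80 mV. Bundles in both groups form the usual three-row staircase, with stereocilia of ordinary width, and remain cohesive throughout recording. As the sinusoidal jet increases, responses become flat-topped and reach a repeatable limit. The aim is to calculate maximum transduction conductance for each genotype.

The telling detail is the ordinary staircase, which saturates while remaining intact. Surplus or thickened rows can escape stimulation and separate under harder drive, which would justify comparing bursts before and after an excitatory offset. These bundles lack that architecture, so the standard derivation applies.

Let N channels each have conductance g and open probability P(x) at displacement x. At holding potential V and reversal potential E, the recorded current is

I(x) = Ileak + NgP(x)(V − E).

A saturating excitatory half-cycle brings P close to one, and the inhibitory half-cycle brings it close to zero. Subtracting the two plateaus cancels the leak and leaves

Ipp ≈ Ng|V − E|.

Maximum conductance is therefore

Gmax = Ng ≈ Ipp/|V − E|.

To apply this, average Ipp over saturated cycles in each cell, correct V for junction potential and series resistance, and use E measured for each genotype. Then compare Gmax, accounting for cells from the same animal. A lower mutant value can be accepted as reduced conductance, although separating fewer channels from smaller unitary conductance requires single-channel measurements.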